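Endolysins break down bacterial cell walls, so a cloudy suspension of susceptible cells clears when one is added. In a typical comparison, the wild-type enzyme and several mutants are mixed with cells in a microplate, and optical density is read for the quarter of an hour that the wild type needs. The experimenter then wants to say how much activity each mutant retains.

Let the slowest enzyme set the length of the run. Lysis is often sigmoidal, and an impaired mutant may do little for over an hour, then clear the suspension and kill about as well as wild type. Its early slope would suggest that it was dead.

Record for at least three hours, and longer if any trace is still falling. Use equal enzyme concentrations, since dose affects the delay. Correct for the decline of enzyme-free cells in the same buffer, then fit each finished curve to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the upper and lower plateaus, t0 is the midpoint and τ sets the width.

Report the lag, t0 − 2τ, separately from the maximal rate, (A1 − A2)/(4τ). If clearing begins immediately, call the lag unresolved and measure the steepest slope directly. Confirm killing by viable counts against controls at one and three hours.

The three-hour guideline rests on limited evidence, so shorten later runs if your slowest mutant finishes sooner.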